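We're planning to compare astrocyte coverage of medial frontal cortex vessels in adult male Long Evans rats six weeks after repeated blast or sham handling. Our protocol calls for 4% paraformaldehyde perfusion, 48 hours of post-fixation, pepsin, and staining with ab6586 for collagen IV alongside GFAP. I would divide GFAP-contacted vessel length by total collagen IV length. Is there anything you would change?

Yes, verify your denominator. In this preparation, collagen IV is very often faint or absent along GFAP-rich vessels in both groups, despite pepsin, so those lengths go uncounted.

Add a continuous endothelial marker to spare sham and blast sections and look for interruptions. If you find them, try measuring length from an independent label instead. Don't switch blindly, because tomato lectin gives incomplete labeling in mice, and fluorescent gelatin perfusion lowers their GFAP-positive area. Use a label that you have shown to run unbroken and leave GFAP staining intact in your rats.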